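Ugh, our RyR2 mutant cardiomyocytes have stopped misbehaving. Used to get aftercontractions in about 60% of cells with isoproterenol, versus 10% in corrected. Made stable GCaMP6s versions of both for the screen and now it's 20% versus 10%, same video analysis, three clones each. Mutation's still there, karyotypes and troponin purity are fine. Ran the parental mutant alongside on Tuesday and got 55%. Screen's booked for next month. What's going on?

The likeliest culprit is GCaMP6s itself. It's a high-affinity, slow calcium buffer, and enough of it can stop RyR2 leak from growing into the waves that drive aftercontractions. Having it in both lines doesn't cancel this out, because constant buffering can partly treat the mutant while the corrected cells have little to fix. Three clones losing the phenotype while the parental keeps it points strongly to the reporter, though that still needs confirming.

I'd work through these in order:

1. Test for buffering. Check whether brighter clones and cells have fewer aftercontractions, and look in your existing videos for weaker, slower twitches, though a rescued mutant may not weaken. Then transduce parental mutant and corrected cardiomyocytes with low and high doses of GCaMP6s, alongside dose-matched GFP alone and untransduced cells. A gap between genotypes that narrows with GCaMP dose, but not with GFP, would confirm the sensor, and the fix is to use less or none.
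2. Rule out less mature cultures. Troponin purity won't reveal poor sarcoplasmic reticulum loading, and faster beating can mask aftercontractions. Compare age-matched cells after pacing at 1 to 2 Hz for 30 seconds in 100 nM to 1 µM isoproterenol, scoring the pause afterwards. Check stores with 10 mM caffeine, remembering that buffering also blunts that signal. Another week or two of maturation may help.
3. Consider cloning or insertion effects. These are less likely across three clones, unless they share a targeted locus or founder. If adding GCaMP leaves the parentals unchanged even after a few weeks, test a reporter-negative sibling clone and rederive if needed.

For next month, I'd screen the parental mutant and corrected lines with your video assay, which already works, and report the mutation's effect from those sensor-free cells. Start those differentiations or thaw banked cardiomyocytes now, and run a pilot plate with vehicle and about 5 to 10 µM flecainide to check the assay window.

If you need calcium, try 1 to 2 µM Cal-520 AM, or lower-affinity Cal-520FF. That avoids weeks of exposure, but confirm by video that aftercontractions survive loading, since dyes buffer too. A dimmer or lower-affinity reporter line is the longer-term fix, provided both genotypes still behave like their parentals. I wouldn't force the current clones with extra calcium or isoproterenol, as that can set off the corrected cells too.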